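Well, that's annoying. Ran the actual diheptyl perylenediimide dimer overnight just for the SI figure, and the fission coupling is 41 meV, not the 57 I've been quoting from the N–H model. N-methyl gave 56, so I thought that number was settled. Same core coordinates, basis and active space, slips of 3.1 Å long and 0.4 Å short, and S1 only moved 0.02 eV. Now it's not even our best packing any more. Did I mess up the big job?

Probably not, and 41 meV is likely the better number. At your slips, chain hydrogens can sit over the neighbour's π core and change the coupling while barely moving S1. N–H and methyl both miss those contacts, so their agreement didn't show convergence.

1. Look for the contacts, then cut the heptyls back to ethyls and methyls without moving anything else. Methyl giving 41 implicates the geometry or setup, while 56 points to the chains. If ethyl gives about 41, it is an adequate cap. Otherwise, lengthen it.
2. Since 57 divided by √2 is 40, also rule out singlet localisation by inequivalent chains. The other singlet would then couple by about 40 meV too, against nearly zero for N–H. If so, and the real crystal pair has an inversion centre, regenerate the partner by symmetry. Without one, localisation may be physical.
3. If neither explains it, compare root character, state averaging, active orbitals and charge-transfer energies.

Hold off on reranking until every packing with such contacts keeps at least ethyl in its crystal orientation, checked against the full chain. Couplings can move either way, so don't rescale the others, and trust only differences clearly exceeding the truncation error. Use the same coupling definition throughout, and state it and the caps in the SI.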